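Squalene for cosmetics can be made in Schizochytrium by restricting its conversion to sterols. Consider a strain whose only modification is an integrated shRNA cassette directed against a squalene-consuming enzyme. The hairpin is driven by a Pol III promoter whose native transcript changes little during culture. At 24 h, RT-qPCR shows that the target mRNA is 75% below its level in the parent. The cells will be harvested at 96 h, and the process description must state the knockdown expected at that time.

Carrying 75% forward would probably overstate repression at harvest. In Schizochytrium, shRNA silencing weakens as a culture ages, even when the promoter's native transcript holds level. One possible reason is that the organism lacks RNA-dependent RNA polymerase (RdRP), which amplifies silencing signals. Supplying an RdRP recovers roughly 20% at 96 h, and this provides a provisional discount.

For moderate or strong knockdown K, expressed as a fraction, use K(96) ≈ K(24) − 0.20. If the recovery is read as a relative gain, use K(96) ≈ K(24)/1.2, which also suits weak knockdown because it cannot go negative. The squalene strain should therefore be described as having an estimated 55–63% knockdown at harvest.

Next, ask whether the process would tolerate losses of 5–35 percentage points, a range based on judgement. If the answer changes within that range, measure target mRNA at 24, 60 and 96 h in three independent transformants, alongside the parent.

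The decline is better established than its size, and some constructs lose little. Other species, strains carrying an RdRP and CRISPR interference each require their own time course.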